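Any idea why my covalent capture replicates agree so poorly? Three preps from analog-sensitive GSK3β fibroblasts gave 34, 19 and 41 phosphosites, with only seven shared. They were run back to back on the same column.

Most likely you are working near the detection limit, where modest differences in recovery and the instrument's choice of precursors produce very different lists. With only 19 to 41 sites per run, identification overlap can make the preps look worse than they are.

Start with the data you have. Extract MS1 chromatograms for every identified phosphopeptide across all three runs in Skyline, and compare by peptide sequence as well as by site. That should help separate these causes:

1. Weak peptides were sampled inconsistently. If peaks appear in all runs but were identified in only one, use match between runs or an inclusion list. Allow longer fill times, around 100 to 200 ms on an Orbitrap, and try two to three times more input.

2. Labeling or capture varied. If the shared peptides are all weaker in the 19-site prep, suspect recovery. Compare PNBM-treated inputs by blot, process samples together with one bead lot and fresh Oxone, and add a cysteine-free thiophosphopeptide before capture.

3. The unshared sites are background. Abundant endogenous phosphopeptides can survive the washes. Wash thoroughly with 5 M NaCl, 50% acetonitrile and 5% formic acid, and require enrichment over wild-type cells given the same analog.

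4. The same peptides received different site assignments. GSK3 targets often contain clustered serines and threonines. If overlap improves at the sequence level, group ambiguous sites and allow up to three phosphates per peptide in the search.

5. The cultures differed. GSK3β activity and substrate priming depend on growth conditions, so match confluence and time since feeding, and preserve priming with phosphatase inhibitors.

If it remains unclear, inject one pooled eluate three times with blanks between. Poor agreement there implicates acquisition, while good agreement points to the preps. Should discovery stay patchy, measure your candidates by targeted PRM in mutant and control samples, starting with the seven shared sites and those with a known priming site four residues downstream.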